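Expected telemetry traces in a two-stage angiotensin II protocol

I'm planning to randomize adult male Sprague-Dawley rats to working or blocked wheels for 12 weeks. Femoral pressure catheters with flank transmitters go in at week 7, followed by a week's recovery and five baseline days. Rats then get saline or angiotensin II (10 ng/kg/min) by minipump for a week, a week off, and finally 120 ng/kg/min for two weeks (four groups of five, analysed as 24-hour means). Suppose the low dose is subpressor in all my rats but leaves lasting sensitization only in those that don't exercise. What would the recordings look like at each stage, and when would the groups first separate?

My catheter reports arterial pressure whatever its cause, so I first wonder about running itself. It raises pressure during bouts, but an extra 15 mmHg for two hours adds only roughly 1 mmHg to a daily mean. It also affects both wheel groups, so I can compare primed with saline rats within each housing condition.

Could exercise simply blunt the response to angiotensin II? It might, but the saline-pretreated runners would reveal that. If there were no sensitization at all, primed and saline rats would rise together within each housing condition.

I therefore expect all four pressure traces to sit near roughly 100 mmHg through baseline, the low-dose week and the week off, with normal day-night cycling in the raw recordings. Runners may already have lower resting heart rates, but sensitization stays hidden until challenged.

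The pressure traces should first separate during the 120 ng/kg/min infusion, probably within several days and most clearly in its second week. As rough estimates, primed sedentary rats would climb 30–45 mmHg and the other three groups 10–25 mmHg, with primed runners tracking saline runners. That priming gap, present only with blocked wheels, is the signature I would look for.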